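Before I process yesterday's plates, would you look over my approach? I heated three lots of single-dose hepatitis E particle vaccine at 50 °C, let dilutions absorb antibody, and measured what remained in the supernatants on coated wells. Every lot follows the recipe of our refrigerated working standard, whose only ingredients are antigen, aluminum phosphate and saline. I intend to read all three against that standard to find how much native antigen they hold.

Your lots and standard share one preservative-free recipe, so your approach is sound. Separate references are needed when something like thimerosal enters the wells with certain samples and alters the height or steepness of their curves. Your ingredients give no reason to expect that.

Fit a four-parameter logistic to the working standard from the same run, and apply its plateaus and slope to all three lots. After confirming that the points follow those curves, divide the standard's midpoint concentration by each lot's and multiply by 100. This gives native antigen as a percentage of the standard.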